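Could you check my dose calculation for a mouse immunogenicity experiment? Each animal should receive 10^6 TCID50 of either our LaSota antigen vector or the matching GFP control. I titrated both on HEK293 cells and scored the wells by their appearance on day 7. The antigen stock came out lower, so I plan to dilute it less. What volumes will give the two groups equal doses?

Retitrate both stocks before calculating volumes. An antigen vector can produce only scattered rounding on HEK293 while its GFP counterpart reads clearly. Your lower number may therefore reflect overlooked wells, and compensating would overdose that group. Use adherent Vero in serum-free VP-SFM with 1 µg/mL TPCK-trypsin. On days 4 and 7, count wells with aggregates or monolayer disruption that trypsin-matched mocks lack. This preference rests on few constructs, so run HEK293 alongside, with triplicate plates of each. Then divide 10^6 by each confirmed TCID50/mL to get milliliters of stock per dose.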